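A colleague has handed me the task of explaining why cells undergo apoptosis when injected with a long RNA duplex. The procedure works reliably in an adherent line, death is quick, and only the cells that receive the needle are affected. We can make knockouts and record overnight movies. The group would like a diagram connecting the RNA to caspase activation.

The usual first move would be to knock out RIG-I, MDA5 and PKR, then draw an arrow from whichever one mattered. I could get a convincing PKR result that way and still miss a whole branch. In HeLa, rapid and complete killing also relies on TRIF and acidified endosomes. That branch looks innocent by itself because cFLIP keeps caspase 8 quiet, but cFLIP needs constant replacement, which PKR prevents. Death confined to injected cells does not exclude any of this.

I will begin with the comparison that matters most, setting wild type against cells missing TRIF, PKR or the pair, with a MAVS knockout alongside. Watching individuals from the third hour to the twenty-fourth should reveal partial protection that a next-day snapshot might miss.

Next I will interfere with acidification. One set of dishes gets 20 µM chloroquine and another gets 20 mM ammonium chloride, each six hours ahead of injection. I can interpret protection as endosomal only if granules containing G3BP1 and TIAR still appear.

After that, I want separate switches. Poly I:C in the medium at 5 µg/ml should give nuclear IRF-3 and no granules. Coumermycin at 10 nM will activate a gyrase B–PKR fusion in PKR-deficient cells, with a kinase-dead fusion as my negative control. I will increase the dose to see whether killing levels off. Then I will use both switches and calculate combined survival divided by the product of the separate survivals. A ratio below one suggests synergy, and it should return to about one without TRIF.

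Finally, I will probe for long and short cFLIP and cleaved caspase 8. Cycloheximide or cFLIP silencing ought to make external RNA lethal, whereas overexpressing cFLIP ought to soften the combined treatment.

Our line may differ from HeLa, so the diagram waits for these results. Labelling the receptor TLR3 requires deleting it, and any arrow carrying injected RNA into endosomes keeps a question mark.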